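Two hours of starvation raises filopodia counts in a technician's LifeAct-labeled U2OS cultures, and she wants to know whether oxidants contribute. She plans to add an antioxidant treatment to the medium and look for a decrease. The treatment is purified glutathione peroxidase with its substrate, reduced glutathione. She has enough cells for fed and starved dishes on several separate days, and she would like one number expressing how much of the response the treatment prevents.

Start with what produces a count. Let F be the mean number of filopodia in fed cells and S the mean in starved cells. Starvation probably releases superoxide outside the cell, which becomes H₂O₂ and signals. The induced response is S − F.

An antioxidant should shrink that response if it lowers the active species. This reasoning fails when the reagent converts a precursor into the signal. Propyl gallate probably does so by mimicking superoxide dismutase, and it can raise starved counts. Interpreting it requires removing H₂O₂ with catalase, adding H₂O₂ to fed cells, and seeing whether catalase cancels the rise.

Here, however, the reagent is glutathione peroxidase. It reduces H₂O₂ to water and does not convert superoxide into peroxide. The cause of the reversal is absent, so her plan is sound.

Let A be the mean in treated, starved cells. The response remaining is A − F, so the amount prevented is (S − F) − (A − F), or S − A. Dividing by the whole response gives:

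Fraction inhibited = (S − A) / (S − F).

She can proceed as usual:

1. Prepare fed and starved dishes, each with treatment or matching buffer. Use active enzyme and fresh glutathione, and omit antioxidant antifades.
2. For starvation, rinse twice and leave cells for two hours in glucose-free DMEM supplemented with 20 mM HEPES and 5 mg/mL BSA. Include a glucose add-back, because serum is also removed.
3. Count filopodia, recording length separately.
4. Check that treated cells are healthy and fed counts are unchanged, since the derivation assumes a shared baseline.
5. Calculate the fraction for each day, and report its mean and spread.

A reproducible decrease supports a contribution from oxidants, with values near one indicating almost complete prevention. A value near zero leaves intracellular oxidants possible, because the enzyme remains in the medium.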